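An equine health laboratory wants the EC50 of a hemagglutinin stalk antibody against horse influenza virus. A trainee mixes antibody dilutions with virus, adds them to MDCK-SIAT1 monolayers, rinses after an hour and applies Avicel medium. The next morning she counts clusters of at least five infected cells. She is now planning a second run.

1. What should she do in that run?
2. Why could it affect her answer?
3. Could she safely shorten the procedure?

1. She should include antibody in the Avicel overlay, at each well's full test concentration, and leave it there until fixation.
2. Clusters require spread, which stalk antibodies can hinder after entry. Rinsing the antibody away forfeits that effect and can make the EC50 roughly ten times higher.
3. Premixing may be dispensable, although the evidence is sparse and may not carry over to equine virus. She should run continuous, overlay-only and rinse-out exposures in triplicate, and abandon premixing if the overlay-only EC50 divided by the continuous EC50 is near one, within replicate variation.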